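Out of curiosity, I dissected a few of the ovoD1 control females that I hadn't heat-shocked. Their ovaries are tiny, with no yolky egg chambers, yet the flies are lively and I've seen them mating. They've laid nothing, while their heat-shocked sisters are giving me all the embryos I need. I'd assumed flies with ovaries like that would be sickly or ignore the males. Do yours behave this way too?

That's exactly how ovoD1 females should look and behave. The mutation acts in the female germline, where it arrests oogenesis before yolk uptake, so the ovaries stay tiny while the rest of the fly develops normally. The neural circuits and pheromone-producing cells needed for mating are somatic and don't depend on having eggs, so the females are healthy, attract males and accept them.

Their heat-shocked sisters lay because FLP-induced recombination produced some germ cells that lost ovoD1 and became homozygous for your chromosome arm of interest. Only those cells can complete oogenesis. If you open a few of those females, you'll often see productive ovarioles beside arrested ones, and sometimes one full ovary next to a tiny one.

Your controls are also telling you something useful. No eggs and no yolky chambers means that the sterility is tight and there's no noticeable clone induction without heat shock, which is good evidence that your embryos come from the clones you induced. Carry on collecting, and keep a few unshocked sisters on yeast with each new batch as an easy check on the ovoD1 stock.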